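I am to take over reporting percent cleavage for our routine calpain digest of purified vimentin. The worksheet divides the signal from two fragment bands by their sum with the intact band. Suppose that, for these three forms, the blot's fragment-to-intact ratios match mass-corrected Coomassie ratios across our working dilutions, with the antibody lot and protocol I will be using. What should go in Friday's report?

My first thought is that this worksheet treats shares of signal as shares of molecules, and that isn't always safe. An antibody can give a heavy band for one form and a feeble band for another that is plainly there, even when both are denatured and contain the whole epitope. Digests of purified junctophilin-2 do this with some antibodies. With an untested pairing of antibody and protein, I would have to allow that it might happen, and a clean image would not reassure me.

What would I do about it? I would stain and blot dilutions of one digest, divide the stain intensities by the sequence masses, and compare fragment-to-intact ratios. But that is exactly the agreement I am starting from. It covers the same three forms, the same antibody lot and the same protocol, and my samples are the same kind of purified digest. These forms give similar signal per molecule under my conditions. Response factors scaled to the intact protein would all be close to one, so dividing by them would contribute little except noise.

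That leaves the ordinary job. I will run the digest beside an undigested control, load within our working range, and transfer and probe as written. I will choose an unsaturated exposure and subtract local background from each of the three bands. Calling the intact signal I and the fragment signals A and B, I will calculate 100 × (A + B)/(I + A + B) for each replicate, then give the mean and spread. I will note the antibody lot and point to the stain comparison, so a reader can see what supports the number.

A different antibody, altered transfer conditions or a move into lysates would make me look again, but Friday's run involves none of those. I will report the raw blot fractions with no correction.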